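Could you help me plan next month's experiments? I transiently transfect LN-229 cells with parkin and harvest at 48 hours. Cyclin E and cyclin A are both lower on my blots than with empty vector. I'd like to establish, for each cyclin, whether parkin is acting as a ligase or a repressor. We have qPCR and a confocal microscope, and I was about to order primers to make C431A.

I would hold that order. C431S can lose mRNA repression along with ligase activity, and C431A may do likewise. Both cyclins could recover and look like substrates even if neither is. Leave the active site alone and change where parkin sits.

1. Add a nuclear export signal (NES) to the N terminus of wild-type parkin. Transfect it in parallel with wild type (WT) and empty vector (EV).

2. Image and fractionate the cells, calculating nuclear/(nuclear + cytoplasmic) parkin signal. Look for a clear decrease, though some will remain nuclear.

3. Blot for parkin. The fusion may be much scarcer, which would mimic lost function, so reduce the WT plasmid until levels match. If either cyclin still falls, that helps show the fusion is active.

4. From normalized bands, calculate R = (EV − NES)/(EV − WT) for each cyclin. Near zero, the effect needs nuclear parkin, favoring repression. Intermediate values suggest both mechanisms or incomplete export. Near or above one, a cytoplasmic route is sufficient. Don't report R as the fraction degraded, since extra cytoplasmic parkin may boost degradation.

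5. Run qPCR under all three conditions. The separation has worked if the fusion loses the repression seen with WT. A cyclin whose mRNA falls only with WT, but whose protein falls with both, is probably controlled both ways.

6. Back up repression with promoter occupancy and a reporter with and without the binding site. Back up degradation with co-immunoprecipitation, followed by ubiquitination or half-life measurements.

Bear in mind that the tag could alter ligase activity, and that export would also remove any degradation occurring in the nucleus. Support for this design is narrow and comes from stable expression, so use steps 2, 3 and 5 as a pilot for your transient system.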